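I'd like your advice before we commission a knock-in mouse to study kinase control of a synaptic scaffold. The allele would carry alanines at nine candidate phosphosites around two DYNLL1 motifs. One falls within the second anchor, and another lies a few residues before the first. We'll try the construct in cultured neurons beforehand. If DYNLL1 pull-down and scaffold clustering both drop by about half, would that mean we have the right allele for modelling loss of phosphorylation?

The usual first move is to restore the anchor residue and call the remaining mutant clean. That could leave you with a damaged binding site. DYNLL1 grips about eight residues, of which the anchor is only three. In human 53BP1, an alanine five residues ahead of the first anchor modestly lowers binding and compounds a second-anchor mutation, probably by a direct effect on the site. Your scaffold needs checking for the same behaviour, so the result alone wouldn't validate the allele.

Mark both predicted footprints and make the substitutions inside them separately and in combination. Run pull-downs beside wild type and an anchor-disabled construct, splitting each into mock and phosphatase treatments. Verify full phosphate removal. A mutant that stays below treated wild type shows that the residue itself matters. If wild type drops to an unchanged mutant's level, phosphate probably matters.

If the flanking alanine weakens binding, first try an allele retaining each anchor, at least five upstream residues and a small downstream margin. It will test only the remaining sites. Confirm normal binding and repeat the clustering assay before ordering the mouse.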